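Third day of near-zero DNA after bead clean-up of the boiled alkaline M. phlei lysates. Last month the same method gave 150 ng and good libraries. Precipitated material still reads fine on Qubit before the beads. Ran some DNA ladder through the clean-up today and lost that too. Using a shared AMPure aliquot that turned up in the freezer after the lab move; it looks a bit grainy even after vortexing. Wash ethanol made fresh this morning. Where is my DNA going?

Almost certainly into the supernatant you discard, because that AMPure aliquot is no longer binding. Freezing damages the beads, the graininess fits, and losing the ladder clears your lysates of blame. Replace it with in-date stock kept at 4°C, warmed for 30 minutes and thoroughly resuspended.

To confirm, clean the same amount of ladder with old and new beads side by side at 1.8×, saving the supernatants. Compare input and eluates on Qubit or a gel. The new beads should return roughly 70% or more of the fragments above 100 to 200 bp. If only the old aliquot fails, bin it and warn whoever shares it.

If both fail, check these in order:

- The ethanol may be too weak, even though it is fresh, and would then elute DNA during washing. Make 80% from an unopened bottle of absolute, in case the stock was diluted or mislabelled in the move.
- The bead ratio may be too low. Measure the actual sample volume, pipette the viscous beads slowly, mix ten times and allow 5 to 10 minutes for binding.
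- The DNA may be staying on overdried beads. Dry for only 2 to 3 minutes, then resuspend fully in 10 mM Tris at pH 8 to 8.5. Five to ten minutes at 37°C helps a stubborn pellet.

If you still have any binding supernatants from the past three days, your DNA is probably in them. They already contain PEG and salt, so add fresh beads at about the volume you first used and repeat the clean-up. Keep the old bead pellets too, and try a second, warm elution.

Hold back your remaining samples until the ladder comes through, then try one lysate and look for something near last month's 150 ng. If you can't get new beads quickly, a silica clean-up column will do, or reprecipitate with glycogen and wash twice with 70% ethanol.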